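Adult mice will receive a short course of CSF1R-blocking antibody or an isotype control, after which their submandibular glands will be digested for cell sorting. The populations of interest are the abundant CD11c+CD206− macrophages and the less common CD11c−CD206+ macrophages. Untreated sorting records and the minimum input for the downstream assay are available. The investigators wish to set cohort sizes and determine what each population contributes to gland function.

Each subset will be planned and analyzed separately. Both require CSF1R during development, but short treatment tests the immediate needs of established cells, which can differ. Total macrophage counts would conceal this because the dominant subset drives them.

AFS98 is expected to deplete CD11c+ cells markedly. There is no agreement among laboratories on CD206+ cells, whose response extends from relative preservation (0.75–1.4 mg in total, intravenous) to pronounced loss (3 mg, intraperitoneal). Whether dose, route, sex, timing or gating is responsible has not been tested, so local verification is required.

1. Baselines will come from sorted yields in untreated, age-matched mice. Newborn values are unsuitable because CD206+ cells dominate at that age.

2. The initial budget will assume that only 0.05–0.2 of each subset remains. This range serves solely for planning.

3. Treated yield will equal baseline multiplied by retained fraction. Mice per replicate will equal assay input multiplied by a safety factor, such as 1.5, and divided by treated yield. Results will be rounded up and the largest adopted.

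4. A pilot with a few mice per arm will follow the actual regimen. Treated-to-isotype ratios of absolute cells per gland will replace the assumed fractions, since percentages can rise without any increase in cells. Cohort sizes will be finalized only then. Similar losses make the rare subset limiting, whereas strong CD206+ sparing can make CD11c+ cells limiting and reduce animal needs severalfold.

5. Sections will be stained for IBA1 together with CD163 to separate depletion from incomplete extraction.

Function will be attributed to a subset only if counts and imaging both confirm that the other is spared. Blockade will then be compared with genetic ablation of both subsets. A shared defect would implicate the antibody-sensitive cells without excluding a contribution from the survivors, which may themselves be transcriptionally altered. Conclusions will not be extended to other tissues, ages or longer dosing.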